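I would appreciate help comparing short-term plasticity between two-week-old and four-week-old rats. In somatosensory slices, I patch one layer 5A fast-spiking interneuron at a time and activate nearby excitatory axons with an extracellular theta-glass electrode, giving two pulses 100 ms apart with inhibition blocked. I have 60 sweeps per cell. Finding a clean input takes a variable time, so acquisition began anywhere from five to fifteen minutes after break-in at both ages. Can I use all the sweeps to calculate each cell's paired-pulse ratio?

Yes, you can average across each recording. Timing is a serious concern in layer 5A when a whole-cell pipette dialyses the presynaptic pyramidal neuron, which appears to increase release and lower the ratio as the minutes pass. You stimulate axons extracellularly, so the neurons supplying your input are never dialysed. There is no presynaptic break-in time to match, and no need to split the data into early and plateau windows on that account.

Begin with normal quality control. Keep cells with steady responses, short and consistent latencies, and access resistance that changes by no more than 15%. Exclude inputs contaminated by polysynaptic events.

Next, measure both responses in every sweep, subtracting any remaining decay of the first from the second. Divide the mean second amplitude by the mean first amplitude. Avoid averaging single-sweep ratios, because small first responses inflate them.

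Finally, compare the ages using one ratio per cell, accounting for cells that share an animal. Describe the result as applying to locally evoked excitatory input, since your electrode does not identify where the axons originate.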